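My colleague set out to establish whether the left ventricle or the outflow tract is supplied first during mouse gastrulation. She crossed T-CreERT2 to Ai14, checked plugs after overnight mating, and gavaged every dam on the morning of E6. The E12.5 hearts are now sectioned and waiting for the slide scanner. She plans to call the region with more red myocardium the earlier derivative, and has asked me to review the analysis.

The usual reading assigns the best-labelled tissue to the cells present at dosing, but this ignores lingering drug and changing driver strength. Tamoxifen remains effective for at least 24 hours, long enough to reach the bud stages, when T is higher. Probably for that reason, later derivatives can reach around triple the coverage of earlier ones. Her rule could reverse the true order.

She should keep these hearts as a rough first point and add later doses. With mating restricted to two hours and counted as E0, useful times are E6 plus 8 hours, E7 plus 7 hours and E7 plus 11 hours. Parallel litters should be staged by morphology, because age predicts stage loosely. In every heart, she should express red area as a fraction of each region's myocardium. The region whose coverage collapses first as dosing moves later was supplied first. These times are starting points based on limited evidence, so her own series must locate the transition.

I would discourage a repeat at E5, which yields little label and is not known to exclude late mesoderm. She should also avoid treating patchy coverage as evidence of a minor contribution.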